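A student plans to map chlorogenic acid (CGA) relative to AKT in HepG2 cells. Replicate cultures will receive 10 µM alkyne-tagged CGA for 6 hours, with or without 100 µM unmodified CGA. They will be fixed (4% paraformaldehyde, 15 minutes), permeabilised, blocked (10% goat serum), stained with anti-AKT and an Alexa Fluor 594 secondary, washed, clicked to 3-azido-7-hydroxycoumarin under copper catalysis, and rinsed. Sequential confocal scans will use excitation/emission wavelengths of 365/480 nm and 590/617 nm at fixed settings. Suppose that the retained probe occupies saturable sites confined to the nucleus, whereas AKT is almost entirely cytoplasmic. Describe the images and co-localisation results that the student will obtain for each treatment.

I start with what this staining relies on. Fixation and washing suit targets that are anchored in place, whereas a small, polar molecule like CGA could wash away. Here, though, the retained probe is stipulated to occupy nuclear sites, so the images will report that pool, without saying where any lost probe had been.

Could background create false overlap? Fixed HepG2 cells fluoresce somewhat under ultraviolet excitation, mostly in the cytoplasm where AKT lies. To mislead, that glow would have to rival the coumarin signal, and much of the NAD(P)H responsible in living cells is lost on permeabilisation. The azidocoumarin is nearly dark until clicked, and the excess is rinsed off. Stray secondary antibody would add only red signal, and sequential scans of such widely separated dyes leave little bleed-through. I would expect a faint haze, which a clicked, no-probe sample would define.

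I also wonder about CGA's own blue fluorescence, given the tenfold excess of competitor. It is a weak emitter in water compared with the coumarin triazole, and unbound compound is washed out, so it is unlikely to replace the displaced signal.

With probe alone, I expect blue-cyan nuclei surrounded by red cytoplasm, with the nuclei largely dark in the AKT channel. The merge will show separate colours, with at most a thin overlap at the nuclear edge. Pearson's coefficient within cells should be near zero or negative, and Manders' overlap should be low after background thresholding. With excess unmodified CGA, nuclear fluorescence should fall markedly, though not necessarily to zero, while AKT looks the same. Co-localisation will remain negligible, and coefficients calculated from the dim residual signal will mean little. The student will see competable nuclear labelling that is spatially separate from the bulk of AKT.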